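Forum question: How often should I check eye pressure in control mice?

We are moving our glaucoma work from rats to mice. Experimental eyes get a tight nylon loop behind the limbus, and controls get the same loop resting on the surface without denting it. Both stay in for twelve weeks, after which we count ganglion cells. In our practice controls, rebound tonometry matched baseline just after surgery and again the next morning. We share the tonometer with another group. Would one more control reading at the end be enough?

Best answer: Book it weekly, and change how you tie the controls. In rats, a loop that simply rests on the eye can roughly double pressure within three to five weeks, despite normal early readings. It appears to tighten with time, even on fully grown eyes. Affected controls lose ganglion cells, making the damage in your experimental group look smaller.

The evidence is thin and comes from rats, so run a pilot to see what happens in your mice.

1. Record awake baseline pressures at a fixed hour.
2. Place the suture as in your experimental eyes. The rat recipe uses 8-0 nylon, five or six subconjunctival anchors 1.5 mm behind the limbus, and a slipknot with three simple throws. Keep your own mouse dimensions.
3. Leave control loops so slack that you can see space between each exposed segment and the conjunctiva. This is the step that matters most. Look again after the last throw and retie anything lying flat. Sliding forceps underneath is no test, since a snug loop allows that too.
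4. Photograph the gaps, because there is no established size.
5. Read pressure at two minutes. A spike reveals a tight loop, but a normal value cannot separate loose from snug.
6. Follow the pilot weekly for at least five weeks, preferably all twelve, and copy the loops whose eyes stay at baseline.
7. Write an acceptance rule before the main experiment. For rats, a workable one is at least 80% of sham readings below 20 mmHg. Set your cutoff against your mouse baselines.
8. Measure all groups weekly to the end, awake and at the same hour. Inspect each eye's trend and report exclusions.

Include spare mice, since even loose loops sometimes raise pressure. Count by animal, because fellow eyes tend to behave alike.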